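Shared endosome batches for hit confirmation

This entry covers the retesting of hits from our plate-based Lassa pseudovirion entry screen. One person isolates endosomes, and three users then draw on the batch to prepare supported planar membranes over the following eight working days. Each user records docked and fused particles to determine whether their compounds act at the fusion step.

1. Store the batch at 4 °C, marked "Do not freeze." Storage at −80 °C can produce malformed membranes that bind particles without supporting fusion.
2. Finish within two weeks. Expect roughly a quarter less fusion by then, although this estimate is only lightly supported.
3. Check membrane smoothness and vehicle efficiency (fused/docked) when fresh and at every session, because docking alone hides damage.
4. Report inhibition as 1 − (compound efficiency / vehicle efficiency), matching day and batch, so that aging is not scored as drug activity.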